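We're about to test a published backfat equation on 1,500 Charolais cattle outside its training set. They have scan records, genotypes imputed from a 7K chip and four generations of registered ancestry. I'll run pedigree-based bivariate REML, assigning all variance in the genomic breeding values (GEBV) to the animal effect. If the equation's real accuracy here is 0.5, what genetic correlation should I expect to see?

That depends on a share that you are assigning without measuring. Whatever is wrong in an assigned value gets transferred to the estimates, often with no visible misfit. A polymer film flattening on a slippery surface, analysed as though it couldn't slip, gives a handsome fit and far too low a viscosity.

Your no-slip assumption is that the GEBV follows the pedigree perfectly. Its estimated heritability can actually be as low as 0.4, probably owing partly to imputation and parentage errors. If yours is near one, expect about 0.5, give or take sampling error. If it is one half, theory predicts nearer 0.35, and you would undersell the equation. A neglected positive residual covariance should pull upward, so even 0.5 wouldn't vindicate the model.

To get an interpretable number, first fit the GEBV by itself with a residual term. If heritability falls clearly short of one, check sample identities, parentage and imputation. Then estimate both residual variances and their covariance in the bivariate run, and keep your present model only as a sensitivity check.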